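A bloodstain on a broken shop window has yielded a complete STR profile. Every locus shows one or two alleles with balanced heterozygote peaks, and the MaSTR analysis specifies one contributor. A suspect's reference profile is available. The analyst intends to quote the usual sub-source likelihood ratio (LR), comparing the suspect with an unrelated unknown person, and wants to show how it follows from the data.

Each donor leaves alleles at every locus, in amounts that reflect how much DNA that donor deposited. A person therefore corresponds to the same component, or position, throughout a profile.

Let LR(i,l) be the ratio for the suspect in position i at locus l. Treating loci as independent gives Πₗ LR(i,l) for that position. With N unrelated unknown donors, he could occupy any of N positions, so the ratio for contributing at all is:

(1/N) × Σᵢ Πₗ LR(i,l)

MaSTR calls this the Overall LR, or "sub-sub-source". Its Simple LR, or "sub-source", multiplies locus results without following position. In mixtures, that can inflate the value, and allowing one donor too many can lift non-contributors above 1. The likely reason is that a person can fit different components at different loci.

This stain, however, is single-source and was modelled that way. There is no second component to switch to, and setting N = 1 leaves Πₗ LR(1,l), the ordinary product across loci. The two definitions coincide, and the analyst should quote the sub-source LR as intended.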